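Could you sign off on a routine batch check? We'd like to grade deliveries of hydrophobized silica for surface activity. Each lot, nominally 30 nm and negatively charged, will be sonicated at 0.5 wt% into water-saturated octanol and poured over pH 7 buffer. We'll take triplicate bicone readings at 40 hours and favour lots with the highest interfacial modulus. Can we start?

Your score treats everything gathered at a surface as having entered it. Whenever a method collects neighbours along with its target, the target gets too much credit. Cell biologists meet this when virus pellets with cell-released vesicles and its RNA is counted as theirs. For you, the uninvited material is silica resting above the interface, so your top grade could go to the least stable lot.

I wouldn't start yet. Negative silica can sink onto an interface that repels it, producing a modulus that just keeps growing. The probable trigger is water dissolved in the octanol, and your saturation step may strengthen the effect.

Hold each lot for 40 hours in dry, partly wet and saturated oil, and dry oil over buffer. Match the cell's material and depth, since plastic tubes can hide settling. Measure haze and supernatant concentration. If wetter oil loses more, switch to dried oil and read before appreciable deposition. Verify surface activity separately by pendant drop tension against a particle-free blank, excluding impurities before crediting any decrease.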